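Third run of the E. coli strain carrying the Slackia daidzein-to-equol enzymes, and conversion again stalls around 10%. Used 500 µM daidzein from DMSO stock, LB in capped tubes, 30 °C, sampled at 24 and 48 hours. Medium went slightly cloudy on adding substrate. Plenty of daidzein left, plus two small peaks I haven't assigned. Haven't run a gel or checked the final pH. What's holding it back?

My best bet is poor activity downstream of daidzein reductase, compounded by precipitation. The cloudiness fits undissolved daidzein, but solid should keep dissolving if the pathway is consuming it.

1. One or more enzymes may be poorly expressed or missing. Run soluble and insoluble fractions on a gel, and try inducing overnight at 18 to 20 °C. Check that you have dihydrodaidzein racemase alongside the three reductases, since flux is poor without it.

2. Daidzein delivery may be limiting. Drop to 50 to 100 µM, or solubilize it with about 5 mM hydroxypropyl-β-cyclodextrin. Extract whole culture with ethyl acetate so precipitate gets counted.

3. The cells may lack reducing power or see too much oxygen. LB supplies little sugar for NADPH regeneration, and capped tubes start out aerobic. Resuspend induced cells at OD 10 in degassed 200 mM phosphate, pH 7, with 1% glucose under nitrogen, and check the final pH.

The quickest test is to feed those cells 100 µM daidzein or dihydrodaidzein separately, sampling at 2, 6 and 24 hours. Equol from dihydrodaidzein alone implicates the first enzyme, failure with both points downstream, and success with both implicates your original conditions. Compare the unknown peaks with dihydrodaidzein and tetrahydrodaidzein by standards or LC-MS.

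If one step remains slow, raise that enzyme's expression or substitute its Lactococcus homolog.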